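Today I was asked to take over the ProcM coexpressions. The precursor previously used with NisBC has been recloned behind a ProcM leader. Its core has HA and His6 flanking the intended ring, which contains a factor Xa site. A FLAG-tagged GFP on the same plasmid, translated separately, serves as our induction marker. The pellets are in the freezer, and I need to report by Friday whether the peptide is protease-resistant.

Does the change of enzyme call for new tags? It could if FLAG were on the core, because tags there are substrate, and that highly charged one can stop ProcM from making a ring that NisBC makes readily. Here FLAG is on a separate protein. The peptide itself has HA and His6, which I would have chosen anyway.

I will use the existing pellets. I'll capture by His6, detect HA, and report 100 times the digested signal over the mock-digested signal, alongside the usual no-synthetase and alanine controls.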